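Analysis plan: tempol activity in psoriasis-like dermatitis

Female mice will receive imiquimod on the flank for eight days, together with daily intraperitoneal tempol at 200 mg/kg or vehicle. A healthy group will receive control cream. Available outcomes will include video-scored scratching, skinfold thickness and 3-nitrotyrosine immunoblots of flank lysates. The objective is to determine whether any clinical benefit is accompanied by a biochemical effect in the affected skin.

The primary contrast will be tempol versus vehicle in skin snap-frozen 30 minutes after the eighth injection. Next-day tissue is unsuitable for this purpose because nitration recovers to diseased levels within 24 hours, even where treatment relieves disease. Separate tempol and vehicle groups sampled at 24 hours will address persistence only.

Behavior and thickness will be recorded before the final dose. Injection and euthanasia times will be staggered and logged, with time since cream held constant across compared groups.

Each animal's value will be its total lane intensity divided by GAPDH intensity, since nitration affects many proteins. Treatment contrasts will be interpreted only if diseased vehicle controls exceed healthy controls. Collection times will not be pooled.

A decrease at 30 minutes alone will be reported as transient suppression, with the interval stated. No difference at 24 hours will not count as drug failure, and no nitrating agent will be inferred.

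Support for this schedule is limited and comes from males. A preliminary run in females will therefore check early, intermediate and pre-dose samples.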